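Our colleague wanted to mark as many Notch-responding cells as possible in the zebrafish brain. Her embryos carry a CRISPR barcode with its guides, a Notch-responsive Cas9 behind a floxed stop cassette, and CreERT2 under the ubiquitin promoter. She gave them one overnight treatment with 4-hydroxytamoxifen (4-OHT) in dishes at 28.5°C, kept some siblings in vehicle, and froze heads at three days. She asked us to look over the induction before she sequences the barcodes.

The induction is suitable, and she can proceed to sequencing.

The thing to check in a recorder like this is how long CreERT2 is available. When it comes from a heat-shock promoter, each shock probably supplies it only briefly, and most cells keep their stop cassette even after a few widely spaced shocks. Such lines call for an early shock followed by 16 short thermocycler pulses, with each embryo in its own tube of 4-OHT.

Her CreERT2 comes from the ubiquitin promoter. The protein is made continuously at normal rearing temperature, so it was available throughout the drug treatment. Heat pulses would add handling and stress with no heat-inducible transgene to act on. An ordinary 4-OHT bath is the right way to induce this line.

She should amplify barcodes from the heads, look for shifted bands, and quantify editing from the reads. The vehicle siblings will reveal any editing that occurs without drug. As with any barcode library, she should keep short amplicons during cleanup and state what fraction could not be mapped.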